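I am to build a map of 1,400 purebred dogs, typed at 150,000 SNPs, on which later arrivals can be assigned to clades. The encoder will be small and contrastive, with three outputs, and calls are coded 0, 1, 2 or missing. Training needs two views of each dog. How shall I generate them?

Both views come from one record, so I must ask what the cheapest way of matching them would be. If damage is labeled and everything else is exact, a learner can probably get by on recognizing the individual, and never learn family resemblance.

Setting calls to missing, my first instinct, would offer just that opening. The later arrivals would pay for it: with breeds this distinct, I should expect around four times as many wrong clades as with unflagged allele changes. Hiding more markers doesn't close the gap.

So flipping will be my main augmentation. For each view in each batch, I'll draw a probability uniformly from about zero to 0.99 and apply it to every marker. Chosen homozygotes become heterozygotes, and chosen heterozygotes become either homozygote with equal chance. That is far beyond any real mutation rate, but it trains well. Masking comes afterward as a supplement, at its own separately drawn rate.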